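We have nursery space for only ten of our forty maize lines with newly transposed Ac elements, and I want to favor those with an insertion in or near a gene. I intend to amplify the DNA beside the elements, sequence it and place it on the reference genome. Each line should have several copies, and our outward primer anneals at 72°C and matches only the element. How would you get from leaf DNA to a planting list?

An element-specific primer that anneals at 72°C is just what a two-round display needs. It yields true Ac junctions in maize, so building adapter libraries or nesting would only delay your planting list.

Reorder it with a 19-base 5' tail. Make several walkers with that tail followed by ten degenerate bases and a terminal six-base palindrome, and test them separately. Use 0.2 µM Ac primer and 0.3–0.5 µM walker on 30–40 ng DNA. After about 20 linear cycles annealing at 72°C, allow one to three at 55–65°C. Transfer at a 20- to 30-fold dilution into 0.4 µM tail primer mix for 23–29 cycles, with annealing and extension at 70–72°C.

Begin with a few lines, taking single-primer controls through both stages. Once only the complete reactions give bands, clone and sequence some to confirm that Ac continues beyond the primer and meets a flank. Then run the rest and sequence bands absent from the parents.

The display may miss insertions, so store seed of lines without a hit. Rank uniquely mapped flanks by distance to a gene, and plant the top ten lines.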